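## A bloodmeal can overstate input diversity

Sequencing virus from one batch of artificial bloodmeals can yield an excess of low-frequency G>U calls compared with another batch made from the same stocks and recipe. Affected bloodmeals have roughly three to five times as many variant calls, with G>U making up most of the difference. Nucleotide diversity is three to four times higher, while Shannon entropy barely changes.

The usual approach is to accept the bloodmeal as the baseline for mosquito infection. With variant counts or nucleotide diversity as the measure, an affected baseline would exaggerate the diversity lost in the mosquito, or hide a gain.

## Where the G>U excess occurs

It occurs in at least one system: clone-derived chikungunya virus in heparinized sheep blood, sequenced as RT-PCR amplicons. It arises even with enzymatic fragmentation, so avoiding acoustic shearing does not rule it out. Mosquito bodies and saliva collected twelve days after feeding lack the excess, even when they come from mosquitoes fed the affected batch and share its sequencing lane. Allow for the excess with other viruses, blood sources and library methods too.

The extra calls likely arise during sample preparation or processing, rather than from the sequencer or real variation in the stock. Oxidation of guanine in blood is possible but unproven. Damage or copying errors during extraction, storage or RT-PCR would explain the pattern equally well.

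## Compare all twelve substitution types

By default, treat the bloodmeal baseline as provisional and leave it unfiltered. Using existing reads at matched depth, calculate the frequencies of all twelve substitution types in each bloodmeal and in mosquito samples sequenced alongside it. If G>U is similarly low across samples, keep the baseline. If G>U stands out in any bloodmeal batch, treat that batch's diversity as suspect. This comparison detects the bias without removing it or identifying its source.

## Choosing a baseline for an affected batch

The remedies are unproven, but first try an unaffected bloodmeal from the same stock. The stock itself is another option if it passes the same comparison.

Failing that, try excluding G>U calls in the affected frequency range from both bloodmeals and mosquito samples. This also discards any real G>U variants in that range, including those arising in mosquitoes. Report diversity with and without those calls, and rely on the conclusions that hold both ways.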